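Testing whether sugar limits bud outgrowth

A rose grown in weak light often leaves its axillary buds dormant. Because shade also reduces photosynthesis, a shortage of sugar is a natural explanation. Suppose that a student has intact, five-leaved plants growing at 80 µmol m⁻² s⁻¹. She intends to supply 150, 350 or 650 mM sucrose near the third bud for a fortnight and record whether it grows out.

Assign each concentration a suitable route before treating any plant. The 150 mM solution can travel along a cotton wick inserted through a 0.5 mm hole about 5 mm beneath the node, an arrangement suited to hormones and to sugar up to 200 mM. Solutions of 300 mM or more may crystallize on the fibers in spite of protection against drying. The resulting underdose can be mistaken for indifference to sugar, while retreating to lower concentrations leaves the hypothesis only partly tested.

The two stronger solutions therefore enter through the rachis, the axis of the compound leaf at the target node. Fix a filled 1.5 mL tube beside this leaf, remove all leaflets except the pair nearest the stem, and immerse the freshly cut tip without delay. Add solution as the level falls. After a week, renew the surface by cutting back 0.5 cm and reimmersing promptly. A tube that loses weight no faster than an evaporation blank calls for an earlier cut.

Because the routes injure plants differently, their results do not belong on one curve. Each needs a control of equal osmolarity containing mannitol, which rose does not metabolize. A further group receives the cytokinin benzylaminopurine by wick, at 50–500 µM, and should show outgrowth in most target buds.

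To establish delivery, replace about 3% of the sucrose with ¹³C-sucrose. At four and eight days, measure the ¹³C:¹²C ratio, R, in the bud-bearing internode and the two adjoining it:

δ¹³C (‰) = (R/0.0112372 − 1) × 1000

Enrichment over water-fed plants demonstrates entry into the stem. Import into buds must be measured separately.

These guidelines derive from a single cultivar at about 18°C and 70% humidity, so inspect all wicks for crystals and verify uptake during the second week. Even with delivery confirmed, a negative result holds only for the light intensity used.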